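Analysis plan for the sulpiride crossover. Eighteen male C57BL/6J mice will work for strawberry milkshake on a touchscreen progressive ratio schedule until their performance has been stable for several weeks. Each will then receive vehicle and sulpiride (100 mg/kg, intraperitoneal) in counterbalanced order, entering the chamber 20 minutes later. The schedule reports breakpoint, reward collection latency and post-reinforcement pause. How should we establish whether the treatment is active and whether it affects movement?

A quick reading of those three outputs would wrongly declare the treatment inactive and movement normal. In well-trained males, this regimen lowers beam-break rates by roughly 30% at both ends of the chamber without clearly altering breakpoint or either latency. Activity will therefore be an outcome in its own right.

**Recording.** We will log infrared beam breaks throughout every test session, with one beam 6 cm from the screen and another 3 cm from the reward magazine. Logging will be checked before the first injection. Because sessions can differ in length, counts will be converted to breaks per minute.

**Calculation.** Each mouse will contribute five change scores: front rate, rear rate, breakpoint, collection latency and post-reinforcement pause. Each score will be 100 × (sulpiride − vehicle)/vehicle, using that animal's own control session. We will plot the five means together with their 95% confidence intervals. Slowing would appear as lower rates and longer latencies, so the figure will mark the direction of impairment for each.

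**Margins.** Before unblinding, we will state the smallest change in each task measure that would matter biologically. We will describe performance as spared only if the intervals exclude changes of that size. An interval containing both zero and a meaningful impairment will be described as showing no detected change.

**Scope.** Every conclusion will name the dose and delay, since other regimens behave differently. At 50 mg/kg and 40 minutes, for instance, sulpiride lowers breakpoint and front activity without clearly changing rear activity.

**Decision rules.** A clear fall in either breakpoint or activity will count as evidence that the drug is active. No statement about movement will be made without the beam analysis. If activity falls while the task measures hold, we will conclude that sulpiride at 100 mg/kg and 20 minutes reduced activity with no detected change in progressive ratio performance.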